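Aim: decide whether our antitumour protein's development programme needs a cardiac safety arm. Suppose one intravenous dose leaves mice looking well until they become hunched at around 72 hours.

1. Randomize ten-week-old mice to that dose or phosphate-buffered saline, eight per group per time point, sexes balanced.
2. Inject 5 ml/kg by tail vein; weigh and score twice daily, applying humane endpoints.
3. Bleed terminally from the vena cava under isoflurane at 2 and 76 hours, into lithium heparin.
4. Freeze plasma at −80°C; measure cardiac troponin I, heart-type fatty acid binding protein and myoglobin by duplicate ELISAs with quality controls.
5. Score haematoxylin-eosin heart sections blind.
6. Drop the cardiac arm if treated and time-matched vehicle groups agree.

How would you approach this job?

Since agreement between groups would end cardiac testing, I need to ask whether an injured heart could look normal at both sampling times. At 2 hours, a protein that must reach cells and disrupt their function may have caused no leakage yet. The 76-hour sample follows the hunching, but hunching is nonspecific and may lag well behind the initial injury.

These markers clear quickly in mice. Myoglobin and fatty acid binding protein can return to baseline within hours, and troponin I within roughly a day or two of a brief insult, although findings on troponin are mixed, with some labs still seeing a clear elevation at 48 hours. A release at 12 or 24 hours could therefore fall entirely inside the 74-hour gap. Continuing injury would probably register at 76 hours, but nothing given tells me that injury would continue.

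Histology partly covers this, because substantial necrosis should remain visible. However, a few sections can miss scattered lesions, and milder damage may leave little to see with haematoxylin and eosin. Neither histology nor leakage markers would reliably reveal impaired contraction or conduction, which also matter to this decision.

The sample handling worries me less. Vena cava bleeding avoids the artificial troponin release of cardiac puncture, brief isoflurane exposure is shared by the controls, and frozen heparin plasma is generally suitable for these assays. Myoglobin and fatty acid binding protein can come from skeletal muscle, but troponin I supplies the cardiac specificity.

I would make two changes. I would add treated and vehicle groups at roughly 8, 24 and 48 hours, with the same assays and histology, and record echocardiography with an ECG trace before the 24- and 76-hour bleeds. I would drop the cardiac arm only if those results were also unremarkable. I cannot say whether this protein harms the heart, but I am fairly sure the original schedule risks false reassurance.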